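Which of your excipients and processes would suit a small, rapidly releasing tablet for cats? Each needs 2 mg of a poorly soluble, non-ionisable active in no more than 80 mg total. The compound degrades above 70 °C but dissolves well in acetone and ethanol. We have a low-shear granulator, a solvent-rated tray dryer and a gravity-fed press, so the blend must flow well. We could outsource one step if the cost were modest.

I'd dissolve the active with povidone in ethanol and granulate that onto lactose and cellulose. This spreads the low dose evenly, speeds dissolution and gives good flow without outsourcing.

1. For each 80 mg tablet, dissolve 2 mg of active, 4 mg of povidone K30 and 0.8 mg of poloxamer 188 in ethanol, warming gently if needed. Start with ethanol at about 20% of the powder weight.
2. Add this slowly to 48 mg of lactose, 20 mg of microcrystalline cellulose and 2 mg of crospovidone, then rinse the vessel into the mix. Confirm that the granulator is also solvent rated.
3. Dry in thin layers at 40 °C until residual ethanol is below 0.5%, then screen at 500 µm. Drug can migrate during tray drying, so remix thoroughly.
4. Blend in 2 mg of crospovidone and 0.4 mg of colloidal silica, then 0.8 mg of sodium stearyl fumarate for two minutes.
5. Compress on 6 mm tooling to about 30 to 40 N, aiming for disintegration within five minutes.

Check content uniformity across the run, and repeat dissolution after humid storage to catch recrystallisation. Test acceptance early too, replacing a few milligrams of lactose with liver flavour if needed.

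If the tablets disintegrate promptly but release slowly, outsource spray drying of a 1:3 drug and copovidone dispersion from acetone, with a low outlet temperature, and compress it with direct compression fillers.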